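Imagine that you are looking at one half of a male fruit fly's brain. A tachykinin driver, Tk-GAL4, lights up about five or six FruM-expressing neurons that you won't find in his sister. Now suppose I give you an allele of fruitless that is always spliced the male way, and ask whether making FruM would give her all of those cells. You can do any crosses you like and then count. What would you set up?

Most of you would cross that allele, fru^M, to the labeling stock. You would see too few cells in the daughters and decide that FruM does only part of the job.

But look at their other chromosome. It carries wild-type fru. Replace that with the fru^4-40 deficiency, and females have the full male number. Both kinds of female have just one FruM-producing copy, so copy number doesn't predict this. We don't know the cause, or even whether the uncounted cells are absent or merely faint.

So put the deficiency into your labeling stock first, then cross in fru^M. Score fru^M/+ females separately, and include females without fru^M. Add wild-type, +/fru^4-40 and fru^M/fru^4-40 males to see what the alleles themselves do. Label everyone with the same tools, and remember that a tool inserted at fru is also an allele. On limited evidence, fru^FLP is a partial loss of function.

Would other neurons behave this way? That is open, so you would compare both female genotypes with males. For today's cells, test sufficiency over the deficiency.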